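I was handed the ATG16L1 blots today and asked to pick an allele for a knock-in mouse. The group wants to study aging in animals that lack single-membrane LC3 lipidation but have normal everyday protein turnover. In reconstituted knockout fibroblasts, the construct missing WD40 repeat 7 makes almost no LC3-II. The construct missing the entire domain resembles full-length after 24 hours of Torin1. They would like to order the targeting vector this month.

I can rule out the smaller deletion first. A broken propeller can disable canonical lipidation and even FIP200 binding, so I might effectively be ordering a null.

The full truncation looks safer, but a day of Torin1 gives a slow mutant time to catch up. Poor basal turnover could also be hiding there, and that would confound an aging study. K490A is my leading candidate.

Before ordering, I need stable, expression-matched K490A, truncation and full-length lines beside knockout and parental cells, with full-length matching parental.

Basal degradation matters most. I'll label with azidohomoalanine for 18 hours, chase for two, and measure what remains 12 hours later. I'll compare untreated lines directly, since self-normalization would hide excess retention.

I'll also sample Torin1 responses at 0, 1, 3, 6, 12 and 24 hours, taking flux as loading-normalized LC3-II with bafilomycin minus without, and confirm the single-membrane defect.

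Some laboratories find the truncation largely harmless, and my concern rests on limited HeLa evidence. I'll check our fibroblasts now and the mouse tissues later.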